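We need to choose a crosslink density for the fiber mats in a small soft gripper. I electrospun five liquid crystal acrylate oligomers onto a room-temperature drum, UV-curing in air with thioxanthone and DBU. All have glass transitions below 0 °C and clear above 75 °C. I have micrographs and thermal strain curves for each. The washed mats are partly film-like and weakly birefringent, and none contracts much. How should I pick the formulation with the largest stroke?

Remake the mats before ranking them, with the drum warmed to about 50 °C. Your soft fibers probably merged and lost alignment before they gelled, so the strain curves may mostly reflect undercuring. Cooling sounds like the remedy, but only crosslinking fixes these fibers, and warmth apparently speeds it more than it speeds relaxation.

Evidence for this is limited, so include unheated controls. Wash everything in dichloromethane, then inspect by electron and polarized microscopy. Among the mats with distinct, aligned fibers, choose the one with the largest reversible load-free strain.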